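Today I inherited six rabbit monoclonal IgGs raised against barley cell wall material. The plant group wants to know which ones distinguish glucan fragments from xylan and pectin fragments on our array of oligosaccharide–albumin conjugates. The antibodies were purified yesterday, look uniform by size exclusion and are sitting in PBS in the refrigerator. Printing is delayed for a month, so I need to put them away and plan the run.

I could simply freeze them as they are, but that risks creating binding they never had. A few bright spots would look like a cell wall epitope, and another size-exclusion run might reveal nothing wrong.

So they need a stabilizer today. Trehalose at 0.2 M is one option, but it is made of glucose, and some of these may bind glucans. Competition is untested, so I'll choose BSA. After reading absorbance, I'll mix 180 µL of antibody with 20 µL of 10% BSA, note the 0.9 dilution factor, and snap-freeze 20 µL aliquots for one use each. An unfrozen portion will go on a leftover slide as soon as I can get one. That matters because I have no assurance about rabbit IgG or month-long storage.

I also need to learn which spots on this array attract damaged protein. I'll compare an anti-protein IgG fresh, stored like my samples, and repeatedly frozen in plain PBS. Spots that rise with abuse become my quality check. Charged pectin fragments deserve particular caution, and I'll want related structures and a separate assay to support any hit.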